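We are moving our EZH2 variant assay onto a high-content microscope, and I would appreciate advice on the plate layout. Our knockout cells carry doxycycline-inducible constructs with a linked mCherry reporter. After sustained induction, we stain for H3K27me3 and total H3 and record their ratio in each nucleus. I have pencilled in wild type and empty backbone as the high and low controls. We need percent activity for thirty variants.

Reserve wells on every plate for induced, catalytically dead EZH2, such as Y731F with its numbering checked against your isoform, and make those the low control.

A microscope sees the same cellular background as a sequencer. Without EZH2, cells can build up EZH1 and hold on to some H3K27me3. Restoring EZH2 protein lowers EZH1 even when the protein cannot catalyze anything. Normalizing to backbone wells could therefore erase weak activity and send inactive variants below zero. Uninduced wells carry the same risk.

Induce everything for equally long, and gate on one mCherry window corresponding to roughly endogenous EZH2. Take the median nuclear ratio, R, and calculate 100 × (R_variant − R_dead)/(R_WT − R_dead) for each plate.

Use companion cultures for EZH2 and EZH1 blots and PRC2 co-immunoprecipitation. If a variant is unstable or fails to assemble, judge it against backbone wells and avoid calling its signal catalysis.

Keep the backbone wells and report their score. This offset has thin support across cell types, and they will reveal whether yours has one.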